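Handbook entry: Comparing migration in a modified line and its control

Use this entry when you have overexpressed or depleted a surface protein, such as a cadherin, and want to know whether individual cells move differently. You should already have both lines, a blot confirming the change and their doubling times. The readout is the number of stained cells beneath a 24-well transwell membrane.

1. **Seed about 2 × 10⁴ cells per insert, even for slow lines.** Heavy seeding lets stickier cells retain each other on top, which can invert the apparent effect on motility.
2. **Run 2 × 10⁵ in parallel.** Reversal is thinly documented and does not affect every line, so test your own pair.
3. **Pilot both lines at 4, 8 and 16 hours.** The control alone cannot reveal unequal clumping. Stay below the doubling time to limit the contribution of growth.
4. **Fix at the earliest countable time.** Waiting allows reaggregation, so confirm before swabbing that both sparse samples are mostly single cells.
5. **Meet low counts with whole-membrane scoring and more inserts.** Extra cells or hours invite clumping again.
6. **Calculate modified ÷ control counts for each density at matched times.** Agreement argues against a crowding effect. Otherwise, report both ratios and use the sparse one for individual motility, because pooling would conceal the difference.

Do not use sparse seeding to measure collective migration, which depends on contact between cells.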